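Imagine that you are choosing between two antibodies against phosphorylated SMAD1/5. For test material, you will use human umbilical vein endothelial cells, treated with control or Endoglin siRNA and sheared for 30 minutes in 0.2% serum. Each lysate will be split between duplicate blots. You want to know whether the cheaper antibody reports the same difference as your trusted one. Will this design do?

It will. Serum and timing would matter if you were asking whether flow signaling requires Endoglin, because in 20% serum knockdown shows no detectable early effect and drives phosphorylation well up by 24 hours. But look at what is being compared here: two antibodies, on identical lysates. You just need samples that differ, and starved, briefly sheared cells provide them, with the weaker signal in the knockdown. So load equal protein, keep the exposures unsaturated, and buy the cheaper antibody if it gives a clean band and a matching knockdown-to-control ratio.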